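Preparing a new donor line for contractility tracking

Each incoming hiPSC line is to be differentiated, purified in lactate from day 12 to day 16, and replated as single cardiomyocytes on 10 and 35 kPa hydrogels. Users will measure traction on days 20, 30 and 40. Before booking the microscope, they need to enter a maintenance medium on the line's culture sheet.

1. At each stiffness, keep half the cells in glucose-free lactate and return half to glucose. Outcomes vary among labs, so test the line yourself.
2. Follow about 100 cells per condition through day 40. Glucose can produce larger, stronger cells on day 20 that subsequently weaken and are lost earlier, so stopping early can mislead you.
3. Log cell counts beside force, since averages omit lost cells.
4. Enter lactate on the sheet if it better maintains both and a repeat batch agrees. Enter glucose if it performs at least as well.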